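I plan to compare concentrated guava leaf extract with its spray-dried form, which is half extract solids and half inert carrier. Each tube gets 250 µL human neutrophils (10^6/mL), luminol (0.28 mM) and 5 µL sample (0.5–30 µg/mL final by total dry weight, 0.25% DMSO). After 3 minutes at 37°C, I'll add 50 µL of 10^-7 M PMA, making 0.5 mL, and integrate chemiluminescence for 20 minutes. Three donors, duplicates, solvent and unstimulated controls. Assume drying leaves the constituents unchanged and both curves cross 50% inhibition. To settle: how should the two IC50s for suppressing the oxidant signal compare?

The spray-dried powder should have an IC50 about twice that of the concentrated extract, when both are expressed by total dry weight.

Each microgram of powder supplies only half a microgram of extract solids. With an inert carrier and unchanged constituents, it takes twice the mass to give the cells the same exposure. For example, if the concentrate halves the integrated signal at 5 µg/mL, the powder should do so at about 10 µg/mL. On a log concentration axis, the curves should have the same shape, with the powder's shifted about 0.3 units to the right.

Could some of the lost light reflect damaged neutrophils? That would affect how the inhibition is explained, but it cannot shift this ratio. At matched extract solids, both sets of tubes contain the same constituents in 0.25% DMSO for the same 23 minutes or so. Any toxicity would therefore need twice as much powder, just as oxidant scavenging or enzyme inhibition would.

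For the analysis, I'll average the duplicates, subtract the unstimulated signal and express each response as a percentage of that donor's PMA-stimulated solvent control. Taking the IC50 ratio within each donor will remove much of the variation between people, although three donors will leave some scatter around two. Multiplying the powder's IC50 by 0.5 converts it to extract solids, and on that basis the two preparations should be equally potent.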